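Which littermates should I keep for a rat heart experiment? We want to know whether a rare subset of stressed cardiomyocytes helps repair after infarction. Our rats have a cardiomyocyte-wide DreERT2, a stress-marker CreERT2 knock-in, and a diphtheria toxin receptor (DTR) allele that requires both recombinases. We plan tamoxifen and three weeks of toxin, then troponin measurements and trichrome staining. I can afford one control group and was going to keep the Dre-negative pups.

Keep the pups with Dre and DTR but no Cre, and give them the same surgery, tamoxifen and toxin as the experimental rats. Omitting either drug would hide the damage you need to control for.

Dre removes one stop across the myocardium, leaving a huge population protected only by the other. Off-target killing scales roughly as cell number × fraction recombined × chance of lethal leak, so even rare read-through could scar the heart over three weeks. Dre-negative rats escape this. You could conclude that your subset aids repair when the extra scar actually came from killing ordinary myocytes.

Score remote myocardium separately from the infarct and border. Extra remote scarring shared by both Dre-plus-DTR genotypes would be suspicious.

This concern rests on limited mouse liver evidence, and leak is only the proposed cause. Test it in uninjured, tamoxifen-treated Dre-plus-DTR rats, with and without toxin, measuring troponin, cell death and collagen. A dark reporter proves little because trace DTR can suffice. Use the shortest effective course, and disclose that the Cre knock-in is unmatched.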